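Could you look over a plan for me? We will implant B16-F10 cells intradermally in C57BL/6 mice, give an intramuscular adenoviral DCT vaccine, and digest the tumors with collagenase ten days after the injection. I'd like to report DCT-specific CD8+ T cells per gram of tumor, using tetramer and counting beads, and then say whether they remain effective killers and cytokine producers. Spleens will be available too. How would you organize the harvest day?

Organize it around two counts per gram, because tetramer alone will understate the response in these tumors. IFN-γ staining finds more cells.

Perfuse the mice, weigh the tumors, and divide each digest among tetramer, peptide and no-peptide wells. Stimulate for five hours with 1 µg/mL peptide, including CD107a antibody, and add brefeldin A at one hour. Include events dim for CD3 and CD8, subtract background, and scale both counts to tumor weight.

Don't turn those counts into a fraction of working cells, since the low tetramer figure would conceal their impairment. Compare IFN-γ-positive cells from tumor and spleen instead. Expect less cytokine per cell and less frequent degranulation in the tumor. Add tenfold peptide dilutions, and expect tumor cells to need more peptide.

Digestion might itself hurt tetramer staining, so split one vaccinated spleen beforehand, handling half gently and half like a tumor. If only the digested half shows tetramer lagging behind IFN-γ, improve your handling before the harvest. If digestion creates no gap, keep your preparation and go ahead with both assays.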